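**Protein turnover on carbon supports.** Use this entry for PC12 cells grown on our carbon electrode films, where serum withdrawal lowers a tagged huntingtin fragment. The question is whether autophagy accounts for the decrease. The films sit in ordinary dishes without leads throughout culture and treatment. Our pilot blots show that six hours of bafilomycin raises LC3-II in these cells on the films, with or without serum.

Use the ordinary bafilomycin comparison at the piloted dose. An unstimulated pilot can mislead when the real experiment delivers electrical pulses, which can largely wipe out the signs of the block. These films have no leads and deliver no stimulation, so the pilot already matches the experiment.

1. Prepare fed and serum-deprived dishes, each with vehicle or bafilomycin. This separates the effect of serum withdrawal from the drug's effect on baseline protein levels.

2. Maintain the drug for the full six hours, including through medium changes, so that inhibition is continuous.

3. Collect all dishes together and check viability, because unequal timing or cell death can resemble clearance.

4. Measure huntingtin and LC3-II relative to a loading control. LC3-II provides the routine confirmation that the drug worked that day.

5. Compare huntingtin loss with and without the drug across independent cultures. Prevention of the loss points to lysosomal degradation, as expected for autophagy. An equal loss despite a working block suggests another explanation.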